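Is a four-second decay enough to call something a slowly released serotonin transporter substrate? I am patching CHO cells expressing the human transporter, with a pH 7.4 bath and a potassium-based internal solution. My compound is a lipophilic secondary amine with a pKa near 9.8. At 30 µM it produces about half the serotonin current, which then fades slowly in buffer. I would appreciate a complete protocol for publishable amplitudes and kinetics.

That decay is not enough. The neutral amine can enter the cell, inhibit from within, and then diffuse out and restart transport during washing. Your internal solution does not prevent this.

1. Collect the whole dataset at external pH 5.5. The neutral fraction, 1/(1 + 10^(pKa − pH)), drops about 80-fold, whereas pH 6.5 gives only eightfold. The bath contains (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. The pipette contains 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES, at pH 7.2.

2. Confirm that serotonin's Km changes only modestly, staying near 1 µM.

3. Give five-second applications at −60 mV, normalize to 10 µM serotonin in each cell, and fit I = Imax·C/(Km + C). A downturn at high concentrations suggests continued accumulation.

4. Now run the decisive test, because even acidic buffer can leave a misleading tail. Apply five to ten times Km and switch straight into 100 µM cocaine at pH 5.5, within 100 ms. This catches returning transporters before amine rebinds. Do the same with serotonin and fit single exponentials.

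5. Expect serotonin near 3 s⁻¹, set by the potassium-dependent return. Your compound may now match it completely. In that case, the tail came from rebinding, and release is at least as fast as the return step, with neither off-rate resolved. Remaining slowness supports slow release or a slow conformational step.

6. Repeat at tenfold higher concentration. Modest extra slowing despite cocaine probably reflects residual permeation.

Report ionic conditions with every rate. Tight binding cannot confirm a slow washout, and neither can slow peak recovery with high internal sodium and no potassium, which measures exchange-mode dissociation.

The evidence covers few amines and is mixed between labs, so check it by recording buffer and cocaine washouts side by side.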